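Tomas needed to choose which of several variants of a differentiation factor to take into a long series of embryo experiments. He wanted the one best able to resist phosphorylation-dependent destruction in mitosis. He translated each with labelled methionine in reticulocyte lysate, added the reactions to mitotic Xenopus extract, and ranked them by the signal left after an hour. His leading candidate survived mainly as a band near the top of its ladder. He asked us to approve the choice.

The ranking is not yet a safe basis for choosing. Lysate kinases may phosphorylate the variants to different extents during translation. If hyperphosphorylation protects this factor, the apparent winner could simply be the one that entered the extract closest to that state.

Tomas should translate the variants and wild type in one lysate lot and split each reaction. One share stays untreated. The other receives alkaline phosphatase coupled to agarose for 30 minutes at 37°C, in an amount that reduces it to its fastest band. Both then go through desalting spin columns, removing the beads so that no phosphatase acts during the assay. He should add 2 µL of each to 18 µL of a shared extract at 25°C, follow them for an hour, and divide each lane's combined signal by its starting value.

If the candidate loses its advantage after treatment, he should rank the dephosphorylated preparations instead, confirming the order in other extracts. If treatment changes nothing, his choice stands. This bias has been described for just one factor, without proof of protection in cells, so stability in embryos will still need checking.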